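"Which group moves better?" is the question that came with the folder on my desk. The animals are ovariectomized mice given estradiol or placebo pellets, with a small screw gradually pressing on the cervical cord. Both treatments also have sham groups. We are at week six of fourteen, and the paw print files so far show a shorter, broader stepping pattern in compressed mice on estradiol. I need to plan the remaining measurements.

Would those prints look any different if the mice were strong but hurting? Perhaps not, so estradiol could be protecting movement and still finish last. I need filament withdrawal counts and tail flick latencies with each recording from now on. At week fourteen, I'll judge capacity against treatment-matched shams using swimming, which spares tender paws, and rotarod. Starting the rod sooner might double as exercise therapy. Better performance despite greater sensitivity would point to guarding, whereas poorer performance would support weakness. The pain explanation isn't firmly established, so I'll see whether non-sedating pain relief lengthens their steps.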